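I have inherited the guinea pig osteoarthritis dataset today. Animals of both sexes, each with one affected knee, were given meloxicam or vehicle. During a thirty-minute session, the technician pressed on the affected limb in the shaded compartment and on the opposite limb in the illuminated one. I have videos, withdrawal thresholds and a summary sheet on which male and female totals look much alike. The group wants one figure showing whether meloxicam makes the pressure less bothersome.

My first impulse is to average over sex and draw two bars. But that presumes untreated animals of both sexes learned to leave the shade, and the summary sheet cannot tell me that. A rising curve and a flat one can have the same average. If half the animals had no avoidance for meloxicam to reduce, my bars would show about half the real effect.

So I will fix my rules before looking. I will rescore the videos as percent time in light in six five-minute bins and plot every animal by sex and treatment. I will avoid cumulative curves, whose points are strongly autocorrelated. Each animal's shift will be its final bin minus its first. Then I will fit a mixed model with treatment, sex, bin and all interactions, with bins repeated within animal. A sex-by-bin interaction would warn me off pooling, but its absence in small groups would prove little.

The deciding step is to examine vehicle animals one sex at a time. Do they prefer shade overall and increasingly leave it? I need the mean shift, its confidence interval and a count of animals that rise. If either sex fails, I will display its data and call meloxicam's effect inconclusive there. The group gets a pooled figure only if both pass and look similar.

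Wherever the test works, I will compare meloxicam and vehicle shifts directly, with an interval. A smaller shift means less avoidance. I will check crossings for sedation, remembering that they can track time in light. The thresholds matter too, since they may reveal relief where avoidance failed, or suggest a sensory explanation where it fell.

Evidence for failure in females is thin and comes from mice, so I cannot predict it here, and it would not mean they hurt less. Before any repeat, I would pilot both sexes with sham and unstimulated controls, try stronger or more frequent stimulation or prior chamber training if needed, and size groups from the pilot's variability.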